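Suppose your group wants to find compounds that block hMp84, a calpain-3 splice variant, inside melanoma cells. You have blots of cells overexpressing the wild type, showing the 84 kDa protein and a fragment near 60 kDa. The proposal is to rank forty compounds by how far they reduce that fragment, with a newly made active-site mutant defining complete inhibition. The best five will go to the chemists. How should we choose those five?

A fragment band records cutting by any enzyme that can reach the protein. An active-site mutation, like a perfectly selective inhibitor, removes only the protein's own contribution. For hMp84 in melanoma cells, expect the mutant to give comparable full-length protein and similar fragments, perhaps somewhat lighter. Your proposed scale may therefore have almost no range. You could discard a good inhibitor and promote one that blocks some other protease.

That expectation rests on sparse, qualitative evidence, so test it before screening. Blot empty vector, wild type and mutant at matched times, with attached and floating cells collected separately and a parallel sample lysed directly in denaturing buffer. Calculate fragment signal over the sum of fragment and full-length signals. If this falls to nearly zero in the mutant, the band depends on hMp84 activity. A partial fall suggests mixed processing, and no fall points to other proteases.

In those last two cases, choose your five by cleavage of a substrate, after confirming that it distinguishes wild type from mutant. Reduced cell detachment provides supporting evidence.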